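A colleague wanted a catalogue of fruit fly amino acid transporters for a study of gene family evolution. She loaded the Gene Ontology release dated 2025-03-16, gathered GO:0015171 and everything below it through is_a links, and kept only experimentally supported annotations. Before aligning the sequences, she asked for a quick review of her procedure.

That release files glutamate-gated ion channels (GO:0004970) under her chosen term, although they conduct inorganic ions and glutamate merely opens them. Fly glutamate receptors can therefore enter her catalogue with impeccable experimental evidence, because the mistake lies between terms. She should read each contributing term's definition, require that an amino acid crosses the membrane, and cut out misplaced branches, starting with GO:0004970 and its descendants. She can then rebuild the catalogue from direct annotations to the terms left, checking that known carriers survive.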